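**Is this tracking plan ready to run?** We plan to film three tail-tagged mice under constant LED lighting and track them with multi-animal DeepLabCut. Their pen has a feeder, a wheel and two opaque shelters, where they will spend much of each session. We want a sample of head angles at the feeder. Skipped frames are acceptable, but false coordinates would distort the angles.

**Best answer:** Changing illumination is the usual worry, but your constant lighting takes care of that.

More interesting is that distinguishable animals may crowd into one spot. Multi-animal mode drops points during contact, probably because it struggles to sort them into bodies. When everyone stays visible and completeness is the priority, a single-animal project with separate body parts for each mouse can recover more, since it always predicts every named point.

Your mice, however, will often be inside shelters. That alternative would assign coordinates to hidden animals, giving you the errors you can't afford in exchange for filling gaps you don't mind. These are the conditions that suit multi-animal mode, so run it as planned.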